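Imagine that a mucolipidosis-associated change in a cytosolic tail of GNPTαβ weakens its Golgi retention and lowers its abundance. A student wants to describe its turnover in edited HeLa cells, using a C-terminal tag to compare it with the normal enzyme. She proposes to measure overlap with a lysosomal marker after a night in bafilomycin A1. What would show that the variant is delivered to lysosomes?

Lysosomal signal arises as protein enters and disappears as it is digested. With delivery rate J and first-order digestion constant k, the steady pool is L = J/k. A large k makes L tiny, so weak signal cannot exclude delivery.

We therefore want to lower k. Bafilomycin does so, but prolonged treatment can also leave rescued GNPTαβ staining in the Golgi, at least by eye in one LYSET-knockout line.

It follows that delivery needs testing another way. Blot untreated cells for tagged fragments, which probably mark digestion. Locate the material by blotting isolated lysosomes from variant and normal cells. In parallel, lower k with E64d, leupeptin and pepstatin A for 24 hours before both isolation and staining.

Why does bafilomycin give Golgi signal? The cause is unknown. It might block Golgi exit, or the enzyme might leave and return while staining overlooks a lysosomal pool.

Either way, infer delivery if variant lysosomes carry extra enzyme or fragments in either arm, and withhold judgment if they do not.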